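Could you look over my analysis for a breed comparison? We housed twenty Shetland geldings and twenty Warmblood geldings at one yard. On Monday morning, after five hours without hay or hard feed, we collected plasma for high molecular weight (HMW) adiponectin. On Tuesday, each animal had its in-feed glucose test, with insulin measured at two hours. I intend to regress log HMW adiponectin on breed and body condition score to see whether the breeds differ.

Fit the regression as you propose. Had the adiponectin come from Tuesday's two-hour blood, I would hesitate, since a glucose meal elevates the HMW form and tends to do so more in ponies, which could distort a breed difference. Yours was collected on Monday, with feed withheld equally and before any glucose was given, so these are comparable resting values.

Check the residuals, then back-transform the breed coefficient and its confidence interval. That gives you the ratio of resting concentrations between the breeds at the same body condition.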